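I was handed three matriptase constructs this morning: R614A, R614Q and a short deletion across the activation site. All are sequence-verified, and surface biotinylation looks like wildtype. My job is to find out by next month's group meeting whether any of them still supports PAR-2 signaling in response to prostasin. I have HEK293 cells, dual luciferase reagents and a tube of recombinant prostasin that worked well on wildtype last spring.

A quick run with that tube could give me three flat responses and the false conclusion that cleavage is essential. R614Q fails to respond to soluble prostasin, although it reaches roughly wildtype signaling when active prostasin is expressed on the same cells. My wildtype control would pass, and the biotinylation would only make the mistake more convincing.

What I really need is a full-length prostasin plasmid with its anchoring signal preserved. The tube stays in the freezer.

On Monday I will seed coated 24-well plates at 250,000 cells a well. After 24 hours, each well gets matriptase, prostasin, PAR-2 and HAI-1 DNA at 100 ng each, along with 50 ng of serum response element firefly plasmid and 20 ng of Renilla. Uneven HAI-1 would bias the comparison, since it suppresses basal signaling and acts preferentially on the cleaved enzyme.

My grid has six matriptase conditions: the three mutants, wildtype, dead S805A and none. Each meets vector, active prostasin and inactive S238A, making eighteen combinations. Medium changes fall at 18 and 48 hours, followed by a night without serum. On Friday I will take firefly over Renilla and divide by the corresponding no-matriptase value within each prostasin group.

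I will inspect R614Q first. It and wildtype should rise with active prostasin, while single proteases and catalytic mutants stay low. Unless that happens, I cannot score R614A or the deletion.

The induction may be slight, so I will follow up with alkaline phosphatase-tagged PAR-2 in fibroblasts. That means washing at 48 hours, a four-hour collection, and a 20-minute strip in 10 nM trypsin, with released/stripped activity normalized to vector. Wildtype may act alone there, but R614Q should not.

For the meeting, I should say that my expectation comes from R614Q alone, that dose and duration could contribute alongside anchorage, and that neither readout reveals which enzyme cleaves the receptor.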